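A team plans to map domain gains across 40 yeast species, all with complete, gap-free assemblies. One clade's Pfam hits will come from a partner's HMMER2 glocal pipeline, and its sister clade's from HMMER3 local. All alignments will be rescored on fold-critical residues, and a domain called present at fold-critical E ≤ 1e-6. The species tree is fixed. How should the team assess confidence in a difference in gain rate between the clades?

Model answer: Missing sequence often distorts gain and loss estimates, but these assemblies are complete.

Any confidence estimate still rests on the presence calls, and here the groups being compared pass through different screens before meeting the same criterion. A screen that favours high scores tends to hand on errors that score well again. When the screen coincides with the group, the difference in errors is systematic, and resampling will reproduce it faithfully.

The sister clade's candidates are HMMER3's prefiltered fragments, while the first clade's include weak full-length alignments. Probably owing partly to this selection, HMMER3's wrong-superfamily hits look more significant after rescoring. Around a tenth of them can be expected to pass 1e-6, against a hundredth of HMMER2's. Even if HMMER2 reports a few times more wrong hits, that could leave extra false presences in the HMMER3 clade, which the tree would interpret as gains.

Before estimating confidence, the team must calibrate each program's cutoff, anticipating one roughly 100 to 1,000 times stricter for HMMER3. It should run the same SCOP sequences through both pipelines, define negatives as hits outside the models of the true superfamily, and choose cutoffs passing equal fractions of reported negatives. For 1%, limited evidence suggests about 1e-6 for HMMER2 and 1e-9 for HMMER3. Equal fractions guarantee neither equal error counts nor equal sensitivity, so both need checking on held-out superfamilies. The team should then run both programs on both clades, each at its own cutoff, and bootstrap the rate difference over domain families.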